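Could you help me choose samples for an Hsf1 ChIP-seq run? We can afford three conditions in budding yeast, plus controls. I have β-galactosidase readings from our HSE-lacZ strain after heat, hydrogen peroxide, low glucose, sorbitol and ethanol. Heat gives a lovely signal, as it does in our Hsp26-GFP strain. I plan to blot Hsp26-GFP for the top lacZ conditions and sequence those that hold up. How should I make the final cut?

Run both strains through all five conditions before cutting any. Reporters that agree on heat can miss different stresses. Synthetic HSE-lacZ can detect peroxide yet barely register glucose starvation, while tagged Hsp26 and Btn2 can do the reverse. Your first filter could therefore lose starvation, and your second could lose peroxide. Findings vary among labs, so check this in your background.

Add a Btn2-GFP strain, and grow everything to OD600 0.2-0.8. Try several doses and times, taking peroxide into the millimolar range and following 0.05% against 2% glucose for several hours. Give mocks the same medium changes.

Normalize lacZ activity to total protein and GFP bands to actin, then divide each treated value by its matched mock. Keep any condition that reproducibly raises any reporter, even if the others stay flat. Expect starvation to give only a slight rise.

Before paying for sequencing, mutate the heat shock elements in each responding promoter, since native genes also answer to Msn2 and Yap1. Give your three slots to conditions whose induction needs those elements.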